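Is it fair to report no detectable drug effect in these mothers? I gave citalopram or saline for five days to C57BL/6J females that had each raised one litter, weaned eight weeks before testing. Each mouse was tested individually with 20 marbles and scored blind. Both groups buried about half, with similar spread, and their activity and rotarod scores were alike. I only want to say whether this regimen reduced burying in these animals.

Yes, that is the right reading. Report the treated mean minus the saline mean with a 95% confidence interval, using Welch's method if the counts are reasonably symmetric.

A null result in mothers is uninformative when they are lactating and tested with their pups. Such dams cover only about one marble in either a home or a novel cage, and the litter must be taken away to make a decrease measurable. Your females finished nursing eight weeks ago and had no pups with them. Their saline counts of around ten confirm that burying had plenty of room to fall, so you have no reason to redesign the test.

As usual, compare the interval with the smallest reduction you would care about. If it excludes that reduction, you have evidence against a meaningful effect of this regimen. If it includes it, say that the estimate is too imprecise to rule one out.

State the dose and the time since weaning, because separated, lactating dams can respond to low doses that leave nulliparous females unaffected.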